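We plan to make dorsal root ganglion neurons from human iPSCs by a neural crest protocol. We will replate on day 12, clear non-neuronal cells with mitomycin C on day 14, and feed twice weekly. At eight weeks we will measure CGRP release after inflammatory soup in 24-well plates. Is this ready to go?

One step removes the neurons' companions while their subtype may still be unsettled. If companions provide developmental cues, a cleaner dish can contain a different sort of neuron.

Your mitomycin might therefore cost you CGRP, and you would wrongly judge the neurons insensitive to inflammation. This is only a suspicion, drawn from trigeminal placodes, and it isn't established for neural crest cultures.

Those placodes lose CGRP when isolated, probably because the adjacent flat cells sustain peptidergic fate. They give soup-responsive neurons when the entire culture is dissociated with Accutase and seeded at 200,000 cells/cm² on Matrigel with 2 µM forskolin. That recipe may not transfer, so first split one of your own batches and omit mitomycin from half. Compare CGRP staining among neurons, and soup-evoked release over vehicle. If the treated half does worse, keep the non-neuronal cells.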